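Purification often delivers, along with the target, substances that hamper its detection. Magnetic-bead extracts of cat faeces, for instance, can retain enough PCR inhibitors to hide gut parasites. A solvent wash before extraction lessens the problem, although the extracts still need checking.

Likewise, DNA from a sheep's nasal swab may test negative for mycoplasma at full strength and positive at a tenth of it. Dilution relieves inhibition, possibly from background DNA, by more than enough to repay the lost target.

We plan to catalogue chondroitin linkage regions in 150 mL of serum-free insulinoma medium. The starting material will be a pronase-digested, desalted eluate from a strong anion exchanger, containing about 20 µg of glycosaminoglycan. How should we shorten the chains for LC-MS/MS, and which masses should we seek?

Any trimming enzyme will encounter everything that eluted with the chains, and may falter as PCR does. The appropriate enzyme is chondroitinase ABC, and the counterparts of the faecal and nasal inhibitors are co-eluting nucleic acids. They can leave mostly octasaccharides even overnight, so a hexasaccharide catalogue would be incomplete. Here a selective digestion replaces washing or dilution.

1. Incubate with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2.
2. Heat-inactivate, and remove the fragments by ultrafiltration.
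3. Only then digest with chondroitinase ABC.
4. Search serine additions of 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and s sulfates, especially if nuclease was omitted.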